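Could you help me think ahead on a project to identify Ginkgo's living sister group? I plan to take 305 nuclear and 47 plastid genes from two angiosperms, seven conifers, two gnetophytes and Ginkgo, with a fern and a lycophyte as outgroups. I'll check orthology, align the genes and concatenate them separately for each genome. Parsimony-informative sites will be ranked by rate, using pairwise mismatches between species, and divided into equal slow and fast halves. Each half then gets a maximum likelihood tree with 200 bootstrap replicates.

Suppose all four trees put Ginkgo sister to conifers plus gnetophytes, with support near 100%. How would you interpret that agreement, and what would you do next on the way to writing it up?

If the published conclusion proved wrong despite four concordant trees, the fault would lie in something that all four shared. Orthology checks, rate partitions and bootstraps all evaluate the sequences supplied, which leads back to the species list. It contains angiosperms, conifers, gnetophytes and Ginkgo, but no cycads.

That omission is decisive, because cycads are the leading candidate for Ginkgo's sister group. If the true tree joins Ginkgo with cycads, and that pair with conifers plus gnetophytes, removing cycads leaves exactly the supposed result. The same result follows if cycads branch first among gymnosperms, or if they are closer to conifers than Ginkgo is. Support could approach 100% under all three histories.

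Sparse sampling might also encourage long-branch attraction, particularly among gnetophytes and the distant outgroups at fast sites. Agreement between slow and fast halves in both genomes makes that a minor concern here. The trees are probably correct for the species included.

The agreement therefore shows only that Ginkgo lies outside the sampled conifers and gnetophytes and is closer to them than to angiosperms. It cannot identify the living sister group. Before writing up, the next step is to add cycads to both matrices, at least Cycas and a member of Zamiaceae such as Zamia. The orthology checks, alignments and rate rankings should then be repeated, and the three placements compared, with a coalescent analysis of the nuclear genes. The likeliest outcome is Ginkgo as sister to cycads, although plastid support may vary between rate classes.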